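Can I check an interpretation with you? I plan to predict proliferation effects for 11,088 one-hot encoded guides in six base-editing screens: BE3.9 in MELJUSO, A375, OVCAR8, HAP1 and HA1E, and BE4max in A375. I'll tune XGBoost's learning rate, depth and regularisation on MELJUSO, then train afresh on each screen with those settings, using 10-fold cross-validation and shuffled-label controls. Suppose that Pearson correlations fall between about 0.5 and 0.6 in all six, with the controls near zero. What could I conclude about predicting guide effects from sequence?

Your scores respond to changes in guide abundance as cells grow, combining editing efficiency, the consequence of the edit and any guide toxicity. Sequence can plausibly predict part of this, since one-hot encoding preserves whether a cytosine sits in the editing window, its neighbouring bases and whether editing could create a stop codon. Sequence-dependent toxicity could contribute too, but that would still be a proliferation effect. It would matter if you claimed to be predicting editing efficiency specifically.

If sequence carried no usable information, held-out correlations would sit near zero with the shuffled controls. One route to a misleading signal is that overlapping guides making the same edit fall into different folds, which shuffling would not expose. However, shifting a guide by even one base changes most of its position-specific letters, so these trees cannot readily recognise neighbours or identify genes. Producing correlations of 0.5 this way would take extensive duplication, and nothing you describe suggests that.

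Tuning on MELJUSO also makes that screen's estimate slightly optimistic. With 11,088 guides and a few settings, the gain is likely to be roughly a hundredth or two, far short of the signal. Similar performance in five screens whose scores were not used for tuning supports that.

You could conclude that sequence alone moderately predicts proliferation effects in this library, accounting for roughly 25 to 36% of the variance, and that settings chosen on MELJUSO work across these five cell lines and both cytosine editors without retuning. Because you retrain each time, what carries over is the modelling approach. Applying one fitted model to another screen or a new library would be a separate claim, but the within-screen conclusion stands.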